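A bacteriophage stuck to the sugar coat of a mammalian cell makes just as good a plaque as one that was taken inside. Break the cells open and count, and you overestimate uptake. You must first coax the outside phage off with repeated baths of soluble sugar.

Microscopists mapping tension in a cell's bottom membrane meet something similar. The outline reads high, probably because the image there includes some upper membrane, and so they fit their gradients beyond the rim. In each case, the risk is that adjacent material is booked to the wrong compartment.

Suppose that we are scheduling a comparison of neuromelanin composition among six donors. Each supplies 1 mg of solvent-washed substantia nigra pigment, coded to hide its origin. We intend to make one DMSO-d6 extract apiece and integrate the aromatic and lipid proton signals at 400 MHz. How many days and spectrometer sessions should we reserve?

That timetable assumes that whatever leaves a solid was built into it, although material on the surface comes away too. Loose compounds are our outside phage, and the spectrum, like the image, merges them with the target. With only about 5% of the pigment dissolving, they inflate the aromatic integral, and differences in carryover could pass for differences between donors. Extra donors won't remove the bias.

First extracts can show a 7.2 ppm peak that isn't melanin, so budget for three or four successive extractions of every pellet. Each takes 48 hours of very slow stirring in 0.7 mL, with no sonication needed. Run in parallel, that means six to eight days, and 18 to 24 water-suppressed spectra of about 8,000 scans. Add a diffusion session per donor, and integrate only peaks that persist and diffuse no faster than the dolichol lipid signal at 5.1 ppm.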